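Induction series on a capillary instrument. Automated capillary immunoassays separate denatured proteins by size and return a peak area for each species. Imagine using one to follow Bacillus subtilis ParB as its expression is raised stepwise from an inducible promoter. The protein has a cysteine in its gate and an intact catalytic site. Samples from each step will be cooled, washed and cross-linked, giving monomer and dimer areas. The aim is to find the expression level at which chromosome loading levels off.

Build this curve from ChIP measurements. A capillary instrument changes how the dimer is detected, but the dimer still records gate closure in chilled cells. There, CTP hydrolysis keeps closed clamps rare, and ParB that forms bright foci gives almost no cross-linked product. A flat trace could be mistaken for early saturation or for failure to load. Hydrolysis mutants offer larger peaks, but removing the strong parS sites reduces their signal only mildly.

At each induction level, immunoprecipitate ParB with anti-ParB serum, preferably from an untagged strain. Quantify parS, neighboring DNA and a remote locus by qPCR, and image foci in parallel cultures. These measurements describe local enrichment rather than every bound molecule.

A plateau at parS need not be a plateau over the region, so examine peak widths by ChIP-seq. Where they change, a reasonable first attempt is to sum background-subtracted signal over the whole enriched region and treat it as relative.

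Choose the expression level from the ChIP curve, with the images as a cross-check.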